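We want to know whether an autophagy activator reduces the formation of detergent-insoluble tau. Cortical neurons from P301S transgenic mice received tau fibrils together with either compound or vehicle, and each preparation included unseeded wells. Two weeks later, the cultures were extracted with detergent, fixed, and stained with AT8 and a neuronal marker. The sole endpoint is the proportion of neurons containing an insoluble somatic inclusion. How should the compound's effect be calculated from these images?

Count inclusions in the extracted cultures as planned, blind to treatment. The justification follows from how the signal arises.

A neuron contains an extractable pool of AT8-reactive tau, S, and an insoluble pool, I. Ordinary fixation retains roughly S + I, whereas extraction leaves mainly I. A blank cell after extraction therefore has little I but an unknown amount of S.

That matters when blank cells become healthy controls for a functional measurement, because seeded P301S neurons can carry diffuse or punctate staining that extraction hides. If healthy function is H and a fraction f of controls shares the inclusion-bearing cells' deficit d, the controls average H − fd. Subtracting H − d leaves a measured difference of only (1 − f)d. Evidence for this hidden staining is thin and results vary between labs, so a functional study should check it in unextracted seeded and unseeded cultures.

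Here the endpoint depends on I alone. A neuron without an insoluble inclusion is correctly scored as negative whatever its S, so the usual calculation applies.

1. Image all conditions with identical settings, choosing fields by the neuronal marker.
2. Set one inclusion criterion, using the extracted unseeded wells to establish background.
3. For each well, calculate p as inclusion-bearing neurons divided by all neurons counted.
4. Average the wells for each treatment within a preparation, and calculate the fractional reduction as 1 − p(compound)/p(vehicle).
5. Estimate its uncertainty across independent preparations.
6. Check that the conclusion survives other reasonable thresholds, and compare neuron counts, since cell loss can also change p.

Report the result as a change in the frequency of insoluble somatic inclusions.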